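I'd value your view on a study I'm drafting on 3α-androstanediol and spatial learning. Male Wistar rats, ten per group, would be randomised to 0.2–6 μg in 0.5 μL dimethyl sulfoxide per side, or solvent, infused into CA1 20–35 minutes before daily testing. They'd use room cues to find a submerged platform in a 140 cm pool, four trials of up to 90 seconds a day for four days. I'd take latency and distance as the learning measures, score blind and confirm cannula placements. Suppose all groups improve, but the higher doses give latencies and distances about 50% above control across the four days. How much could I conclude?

Let's trace what reaches the rat. Cannulas, restraint, dimethyl sulfoxide and pool water can all injure or stress, but controls share them and still improve, so they can't readily explain a dose-related gap.

The solvent does have a second consequence. Our top dose is 12 mg/mL, roughly 40 mM, and some steroid will probably precipitate as it meets tissue fluid. Solvent controls don't reproduce that. Still, 6 μg is only about five nanolitres of solid, far smaller than the cannula track, so mechanical damage is an unlikely cause of a 50% deficit. Uncertain dissolved dose and carryover between days are more plausible, and we can look for deposits when checking placements.

The steroid also enhances GABA-A signalling, so could we be seeing sedation? Slow swimming would lengthen latency much more than distance. Both rise by about 50%, implying similar speeds, which argues against appreciable sedation or motor weakness. Altered wall-hugging or cue use remains possible, although dampened CA1 processing is the likelier explanation after local infusion.

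We could conclude that the higher doses impair acquisition of the hidden-platform task relative to solvent, without abolishing learning. Reduced spatial learning is the likeliest reading. Before calling it specifically spatial, we should check wall time and add visible-platform trials under the drug, while a drug-free probe would test what was retained. Dosing before every session cannot separate encoding from retrieval, or establish the receptor involved or a role for the endogenous steroid.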